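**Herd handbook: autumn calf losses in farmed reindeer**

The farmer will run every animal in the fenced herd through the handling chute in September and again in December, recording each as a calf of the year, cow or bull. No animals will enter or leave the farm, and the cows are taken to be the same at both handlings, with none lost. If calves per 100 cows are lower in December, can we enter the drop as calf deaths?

A calf:cow ratio describes only the animals that get counted. When just part of a herd is seen, ratios from different dates can mislead. In wild Newfoundland caribou during population growth, for example, later autumn surveys give higher ratios on average although no calves are being born. Here every animal passes through the chute, so the ordinary reading holds.

1. Tally calves and cows at each handling. Both tallies are complete, so there is no unseen portion of the herd and no sampling error.

2. Calculate 100 × calves ÷ cows for each date. The cows are the same, so any fall in the ratio comes from the calves.

3. Subtract December calves from September calves. With no autumn births or transfers, the difference is the number that died.

4. Divide the December ratio by the September ratio to obtain calf survival over the interval. The unchanged cow total cancels out.

5. Use the figures without adjusting for date, since the change between dates is the very loss being measured. Enter the drop in the herd book as calf deaths.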